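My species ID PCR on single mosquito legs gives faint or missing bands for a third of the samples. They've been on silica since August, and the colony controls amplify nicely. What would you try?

I'd suspect too little template from the legs first. Mosquitoes kept properly dry on silica usually amplify for years, but a brittle leg gives little DNA and easily escapes grinding. Your colony controls suggest the PCR itself is fine.

Take about eight failures and run each extract neat, diluted 1:10, and neat with a little colony DNA spiked in, alongside the same spike alone. Then follow whichever pattern you get.

1. If the spike amplifies but the sample alone doesn't, template is probably short. Re-extract two or three legs, check that they're actually in the liquid, grind well and keep the final volume to 20 to 30 µl. Use 2 µl per reaction and 35 to 40 cycles, with an extraction blank. If you've been dropping legs straight into the mix, switch to an extraction.
2. If dilution helps or the spike is suppressed, you have inhibition. Use the diluted extract, add BSA at about 0.4 µg/µl final, or clean it up on a column.
3. If better extracts still fail, the DNA may have degraded through slow drying or spent silica. Check the indicator and whether failures cluster by collection or tube. A column extraction from more of the body, with a shorter amplicon assay, gives you the best chance.
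4. If a general mosquito COI or ITS2 PCR works well but the species assay stays blank, you may have a species your primers don't cover. Recheck the morphology and sequence a few products.

Dry legs jump with static, so put buffer in the tube first and pick them up with clean, slightly damp forceps.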